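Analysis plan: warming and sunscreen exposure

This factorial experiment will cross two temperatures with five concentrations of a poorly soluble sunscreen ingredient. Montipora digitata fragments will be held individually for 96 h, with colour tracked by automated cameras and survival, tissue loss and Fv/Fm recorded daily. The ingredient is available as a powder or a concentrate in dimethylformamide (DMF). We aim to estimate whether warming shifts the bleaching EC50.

All four outcomes can appear normal at roughly fifteen times the customary DMF limit of 100 µL/L, although this coral can eject digestive filaments below that limit. Agreement between controls on those outcomes therefore cannot exclude solvent stress.

Our primary analysis will use measured dilutions of seawater saturated with the powder at each temperature. Should DMF prove necessary, we will target 6 µL/L or less and compare ejection frequencies between solvent and seawater controls at both temperatures, because single-clone evidence establishes no safe dose. Excess ejection will prompt solvent reduction and mark the EC50 shift as potentially confounded.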